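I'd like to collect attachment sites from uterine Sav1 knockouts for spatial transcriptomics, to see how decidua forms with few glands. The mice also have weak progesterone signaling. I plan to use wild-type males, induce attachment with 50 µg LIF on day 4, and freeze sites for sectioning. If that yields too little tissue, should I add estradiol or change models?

Before doing either, consider that you would be giving an impaired tissue one chance, at the moment that suits a healthy one. Such tests cannot separate sluggishness from incapacity. Some cancer lines look resistant to an MTAP enzyme inhibitor at six days and prove very sensitive at twelve, possibly because they compensate at first.

In your mice, the slow part is progesterone priming. LIF on day 4 reaches a uterus that can't yet use it, and adding estradiol that day doesn't help. You could abandon a usable model.

This uterus becomes receptive roughly a day late, so inject at 09:00 on day 5 and expect attachment on day 6. Match samples by time since attachment, pairing day 7 mutants with day 6 controls. Late rescue can leave Bmp2 and Wnt4 low, which your maps might wrongly attribute to missing glands. To test whether longer priming removes that difference, put both genotypes into diapause. Ovariectomize on the morning of day 4, give 2 mg progesterone daily from day 5 until collection, and give 25 ng estradiol plus 50 µg LIF on day 9. Collect decidua on days 11 and 13.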